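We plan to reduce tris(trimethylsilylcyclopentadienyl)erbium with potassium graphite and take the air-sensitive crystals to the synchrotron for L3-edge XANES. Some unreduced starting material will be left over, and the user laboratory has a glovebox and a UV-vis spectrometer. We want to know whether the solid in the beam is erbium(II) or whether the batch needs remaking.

Judge this batch by the second derivative of its spectrum. The added electron enters 5d, where it perturbs the 2p core much less than a 4f electron would. The main peak, or white line, falls by 1 eV or less, so anyone expecting the familiar 7–8 eV will discard good Er(II).

1. Prepare the product, the precursor and a 1:1 mixture without exposure to air. The mixture shows what a half-trivalent sample looks like. Record the product's UV-vis spectrum as a baseline.

2. Use an unfocused beam, vacuum and 8–100 K together. The Sm(II) analogue survives for hours under these conditions, but oxidizes in seconds in a focused beam at room temperature under argon.

3. Measure all three against the same calibration foil, since a small energy offset could swamp the real shift.

4. Calculate second derivatives with one grid and one smoothing setting, so that processing cannot create a difference between samples.

5. Find the precursor's extra minimum 2–3 eV below the white line. It marks a shoulder that weakens in the mixture and vanishes on reduction. This comparison is the main evidence, but it is qualitative, and some Er(III) can escape it.

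6. Repeat the UV-vis on measured material kept from air to check that the reduced complex survived. Read intensities loosely, because transfers lose solid, diluent scatters light and insoluble products are missed.

7. Only then expose a measured portion to air and rescan it. Look for the white line to rise to the trivalent position, taking holmium's roughly 0.5 eV as a guide. Air need not give back the precursor, so treat the minimum as a rough indicator of air damage only if this exposure produces it.

If the product lacks the minimum and both controls agree, record the batch as predominantly Er(II) and keep it.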